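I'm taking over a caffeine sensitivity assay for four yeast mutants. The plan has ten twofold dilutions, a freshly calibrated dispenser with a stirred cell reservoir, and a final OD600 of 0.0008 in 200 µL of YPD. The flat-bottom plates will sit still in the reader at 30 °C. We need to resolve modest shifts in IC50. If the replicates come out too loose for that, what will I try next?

Uneven delivery would be everyone's first guess, but a calibrated dispenser drawing on stirred cells makes it unlikely.

I should think about what happens after delivery, when a small number of cells lands on a large floor and never moves again. Growth from scattered fixed points stays lumpy, and sampling one region of a lumpy layer gives an answer that depends on luck. Accurate dispensing can't control where anything lands.

At 0.0008, I should expect separate microcolonies, with a different pattern under the beam in every well. That includes the untreated controls, so normalizing would carry their error into every dose. An IC50 could move either way, and I might overlook a sensitive mutant.

My next move, then, is to look at the well bottoms after a day, including treated wells that grew. Distinct colonies would mean I need more cells, since agreement depends on an uninterrupted lawn. I'll aim for a final OD600 of 0.01 by combining 100 µL of log-phase cells at 0.02 with 100 µL of double-strength caffeine, pipetting gently three to six times. Before repeating the full series, I'll bracket that density, four wells per level, and settle on the lowest that gives even coverage and curves that lie together.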